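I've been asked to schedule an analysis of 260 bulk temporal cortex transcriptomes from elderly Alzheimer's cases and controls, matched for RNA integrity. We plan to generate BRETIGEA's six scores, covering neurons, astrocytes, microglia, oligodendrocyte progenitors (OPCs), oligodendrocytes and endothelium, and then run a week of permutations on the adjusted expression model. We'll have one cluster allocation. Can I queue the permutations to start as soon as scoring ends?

Worse degradation in the cases would be the obvious concern, but the matching covers that.

What bothers me is that an automatic handoff treats a finished calculation as a valid measurement. A summary of many indicators is computable however little they agree, and when agreement is poor, another selection of indicators gives another summary. No error message will stop the queue.

The score likely to slip through here is the OPC one. For unexplained reasons, those markers show median correlations of roughly 0.1 in aged cortex, while the other five sets manage about 0.4–0.8. The OPC estimates are also unstable. How much that distorts differential expression hasn't been measured, but I could spend our only allocation on a model I can't defend. Permutations would simply reuse the same doubtful column.

I'll put a decision point before the long run and prepare the scripts for five types, without OPCs. Once expression is normalised, I'll get each type's median pairwise Pearson correlation from its top 100 markers. Near 0.1 counts against a type and about 0.4 upward in its favour, as guides only. I'll also book time for 100 rounds of estimation, each drawing 50 markers at random from the top 500, or 25 from 250 for OPCs, and correlate the rounds. Comparing the top 50 with the top 100 would be quicker, but nested lists flatter stability. Only after removing the incoherent, unstable types will I release the permutations.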